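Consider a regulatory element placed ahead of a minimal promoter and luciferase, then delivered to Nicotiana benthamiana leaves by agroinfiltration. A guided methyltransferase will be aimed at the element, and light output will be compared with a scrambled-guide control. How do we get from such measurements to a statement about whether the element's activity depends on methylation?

Write brightness as f(m), where m is the unknown starting methylation. An enzyme adding d reveals only f(m + d) − f(m). That difference vanishes if f is constant, but also if f has plateaued or d is negligible. Removing an amount r probes f(m − r), which can still differ. Indeed, a leaf reporter that gains nothing noticeable from a methyltransferase can dim markedly under demethylation. Therefore run the demethylating fusion dCas9-TET1cd alongside the methyltransferase, testing one central and two end guides separately, each against catalytically dead TET1cd.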